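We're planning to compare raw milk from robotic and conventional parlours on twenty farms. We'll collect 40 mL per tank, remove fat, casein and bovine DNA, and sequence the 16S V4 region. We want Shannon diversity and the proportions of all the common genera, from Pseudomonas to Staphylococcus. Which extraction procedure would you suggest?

You'll be applying one procedure to organisms with very different envelopes. What crosses one boundary may stall at another, making the less accessible organism seem unresponsive or missing. For example, a wall ingredient added to the medium rescues E. coli mutants unable to make it, but apparently not Vibrio natriegens, possibly for lack of uptake.

Your traffic runs outward, and DNA left inside cells could conceal a parlour difference. Vigorous bead-beating alone can underrepresent Staphylococcus and Streptococcus and reduce Shannon diversity despite good amplicon yields, probably because it leaves some walls intact.

I'd digest for half an hour at 37 °C with lysozyme and mutanolysin, and another half hour at 55 °C with proteinase K, before beads and a column. The benefit isn't consistent across labs, so confirm it on split samples. To set the beater, compare mild and harsh runs on a defined mixture of whole staphylococci, streptococci, Gram-negatives and Corynebacterium. Harsher may be less accurate, so take whichever best matches what you put in.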